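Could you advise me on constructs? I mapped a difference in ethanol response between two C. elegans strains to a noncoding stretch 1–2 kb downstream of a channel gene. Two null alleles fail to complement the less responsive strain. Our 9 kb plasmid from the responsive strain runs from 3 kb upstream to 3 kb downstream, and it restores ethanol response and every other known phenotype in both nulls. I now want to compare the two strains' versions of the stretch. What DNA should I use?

Use your 9 kb plasmid. A downstream regulatory variant would often make me consider overlapping fosmids with long flanks, because mapping cannot reveal essential elements that both strains share. That concern applies when a compact construct is untested or leaves some phenotypes uncorrected. Yours already restores the ethanol response in null animals, and it contains the whole mapped stretch. It carries enough DNA for this experiment.

Make a second plasmid that differs only in carrying the other strain's version of the stretch. Insert each as a single copy at the same genomic site, since variation in array copy number could swamp a modest allelic effect. Cross both into the same null background.

Score at least three independent lines per construct in at least three assays each, blind to genotype. Run both parental strains and a null carrying only the marker on the same days. If the two versions differ in the same direction as the parents, swap the candidate variants at the native locus to confirm which one is responsible.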